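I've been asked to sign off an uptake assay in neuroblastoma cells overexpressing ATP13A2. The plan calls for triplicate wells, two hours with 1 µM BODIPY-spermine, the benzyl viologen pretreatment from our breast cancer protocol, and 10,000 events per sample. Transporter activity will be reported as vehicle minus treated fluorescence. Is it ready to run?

That subtraction assumes that a blocker keeps working when both the cell and the transporter change. But a drug known from whole-cell effects might hit some supporting step that the new host doesn't use. Then whatever ATP13A2 brings in would appear in both terms and cancel, and I'd report almost no activity.

I can't say that will happen here, but it does with ATP13A4. Benzyl viologen cuts native uptake in a breast cancer line and does nothing detectable in breast epithelial overexpressers, for reasons still unsettled. MGBG, which competes as a substrate, lowers uptake in both.

So I want a pilot first. I'll try 10 µM MGBG for 30 minutes before probe, beside benzyl viologen and vehicle, in parental, wild-type and catalytically dead cells. Activity will be wild type minus mutant, and I'll keep a blocker only if it narrows that gap without harming viability.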